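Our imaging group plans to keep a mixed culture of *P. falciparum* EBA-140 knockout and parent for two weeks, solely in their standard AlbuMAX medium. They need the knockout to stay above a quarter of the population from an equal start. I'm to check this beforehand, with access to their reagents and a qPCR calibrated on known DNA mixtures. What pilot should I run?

Unequal amplification would be the usual concern, but the calibration covers it.

This is a fitness comparison, and those can mislead when carried from one environment to another. For unknown reasons, a faint EBA-140 cost in AlbuMAX can be about ninefold larger in human serum, so a general claim would need both media, with lines pre-adapted to each.

My prediction, though, is for a culture that will never meet serum. However badly the knockout might fare there, the answer is unchanged.

I'll use their AlbuMAX lot, erythrocytes and feeding routine, mix rings 1:1 in triplicate, and sample for seven cycles to see whether the knockout stays above 25%.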